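Feed mill invoices are meant to tell us how many dairy herds receive medically important antimicrobials in feed. Interview the farmers, and you may get exactly the same count. Yet products bought directly from veterinarians bypass the mill, and farmers leave them out too. Two sources with one blind spot can agree perfectly on an undercount.

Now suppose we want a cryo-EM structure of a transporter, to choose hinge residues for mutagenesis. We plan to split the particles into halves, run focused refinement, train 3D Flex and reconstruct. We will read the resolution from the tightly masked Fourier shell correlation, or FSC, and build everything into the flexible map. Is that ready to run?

Ask how separate our two witnesses are. Agreement exposes only the mistakes that they make differently. Our half-maps are the invoices and interviews, and both pass through one deformation model, which probably can give them matching noise. Here the error would be too much apparent detail, and we might mutate the wrong residues. There is also a twist that the farms wouldn't predict: the spurious correlation may sit mostly in solvent, so the masked curve can look perfect.

So add a step. Plot the unmasked FSC out to Nyquist for both reconstructions. If the flexible curve is clean and the density improves, carry on. If it alone rises or plateaus at high frequency, note where that starts. Keep the flexible map only for moving regions, filtered to a clearly coarser resolution, and leave their side chains uninterpreted. Then refine the complete model against the conventional focused map.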